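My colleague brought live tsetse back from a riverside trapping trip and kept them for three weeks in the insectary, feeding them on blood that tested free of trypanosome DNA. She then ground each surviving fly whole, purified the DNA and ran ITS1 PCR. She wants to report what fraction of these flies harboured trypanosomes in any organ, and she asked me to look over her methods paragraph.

Whole-fly extracts mislead when flies are killed soon after feeding in the wild. Swallowed trypanosome DNA reportedly remains detectable in the abdomen for up to eight days, so uninfected flies can score positive. For freshly trapped flies, I would ask for the head plus proboscis, which reportedly clears within 24 hours and still yields Sodalis, T. vivax, T. congolense and, surprisingly often, T. brucei.

Her flies, however, spent three weeks on clean blood. The clearance times are preliminary, but that is well beyond the abdominal window. Trypanosome DNA still present is reasonably read as a persisting infection. Removing the abdomen would only lose the midgut infections that she wants to count.

She should keep her whole-fly results. She can confirm that negative extracts amplify with a tsetse PCR, sequence representative positives, and divide the positives by the number of usable extracts, giving a confidence interval. The paragraph should say that this describes the flies that survived holding, and that it does not show which could transmit.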